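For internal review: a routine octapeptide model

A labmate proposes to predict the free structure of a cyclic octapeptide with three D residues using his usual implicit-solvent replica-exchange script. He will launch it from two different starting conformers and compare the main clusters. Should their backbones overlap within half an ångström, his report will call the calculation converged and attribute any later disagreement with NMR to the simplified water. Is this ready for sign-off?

The proposal needs revision, because the overlap would support neither statement. In implicit solvent, a small cyclic peptide gives more similar results under one repeated protocol than under different ones, and the repeated result can be non-native. Escaping a basin can require neighboring backbone angles to flip at once, so two starts can fall into the same basin and stay there. Another sampler can favor a different structure with the force field and water model untouched.

The main change is to base the prediction on four protocols.

First, he should run replica exchange under both Amber96 and Amber14SB with OBC solvent. Each calculation needs eight replicas covering 300–455.5 K, 1 μs per replica and an exchange interval of 1 ps.

Second, he should add simulated tempering under Amber96 with OBC and under Amber14SB with GBN2. Each needs 10 μs, eight temperatures covering 300–500 K and an exchange interval of 6 ps.

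Third, he should exclude the first 10% of every run and assemble one data set, with the four protocols contributing equal numbers of 300 K frames.

Finally, he should align that set, select backbone principal components representing 80% of its variance, and find the largest HDBSCAN cluster. Incorrect basins tend to vary among protocols and lose weight when combined. For most peptides of this kind, that cluster's centroid is near-native, with a typical backbone error of about 1 Å.

The remark about water should be deleted. If NMR later casts doubt on a cluster, the next step is a rerun that changes only the maximum temperature, raising it. A loss of 300 K population well outside the variation between repeats identifies a trap. A cluster that survives remains unexplained, with solvent bias as one candidate.

Sign off once the plan replaces the duplicate run with the three additional protocols and names the largest pooled cluster's centroid as the model.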